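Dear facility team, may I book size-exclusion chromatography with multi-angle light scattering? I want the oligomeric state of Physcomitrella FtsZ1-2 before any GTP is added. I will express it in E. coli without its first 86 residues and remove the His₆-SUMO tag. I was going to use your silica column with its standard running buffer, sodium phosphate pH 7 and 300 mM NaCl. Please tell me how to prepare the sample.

Use low-salt alkaline glycine for both the sample and the run, on a column rated for that pH. FtsZ1-2 prepared from E. coli aggregates in neutral or acidic solution and at higher salt, and sodium inhibits its activity. The column transfers protein into the running buffer, so our standard conditions would spoil even a clear sample. You could lose it on the column or mistake aggregates for natural oligomers.

Purify in 25–50 mM glycine, 1 mM MgCl₂ and 5% glycerol with 50–150 mM KCl, titrated with KOH. Carry out nickel capture and cleavage at pH 9.5, including 0.5 mM GDP for the cleavage. Then divide the protein between pH 9.5 with 150 mM KCl and pH 10.5 with 50 mM KCl, spin, and keep the buffer that retains more in solution.

Ordinary silica degrades at these pH values, so we will fit an agarose-based column and use an alkali-compatible flow path. Report the mass as applying to that buffer. Bring a liter of it, and we will equilibrate the system overnight.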